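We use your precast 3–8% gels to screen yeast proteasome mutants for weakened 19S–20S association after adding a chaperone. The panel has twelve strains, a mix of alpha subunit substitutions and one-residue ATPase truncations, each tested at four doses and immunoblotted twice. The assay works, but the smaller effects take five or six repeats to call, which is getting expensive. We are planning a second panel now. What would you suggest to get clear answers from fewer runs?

I'd measure the fraction of core that is capped within each lane, which cancels much of the loading and blot variation. Use one 20S antibody with fluorescent detection, and divide singly plus doubly capped signal by total core signal.

Then trade doses and duplicate blots for independent cultures. Choose the dose that best separated weak mutants from wild type in your first panel, and run it beside the untreated sample, with a wild-type pair on every gel. Three cultures of twelve strains take 72 lanes plus controls, versus 96 for one current round. Save full titrations for borderline strains.

For new Rpt2, Rpt3 or Rpt5 truncations, delete the whole three-residue HbYX motif, which still leaves enough 26S to assay. Removing one residue can leave a tail partly functional, particularly Rpt2's.

Check your old duplicates first. If they disagree, try in-gel Suc-LLVY-AMC detection with 0.02% SDS, which avoids transfer. If they agree but days differ, standardize harvest density, ATP and chaperone batch.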